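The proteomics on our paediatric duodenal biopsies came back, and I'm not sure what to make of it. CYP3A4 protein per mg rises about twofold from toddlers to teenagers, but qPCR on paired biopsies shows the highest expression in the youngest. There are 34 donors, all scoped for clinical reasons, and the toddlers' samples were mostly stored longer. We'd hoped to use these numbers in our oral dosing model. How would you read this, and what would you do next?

I'd trust the protein over the mRNA for modelling, but treat the twofold rise as provisional because age and storage time are confounded. A modest rise is biologically plausible, and transcript levels needn't track protein, so the disagreement doesn't mean that either assay failed.

I'd check these in order:

1. Test the storage effect. Plot CYP3A4 against storage time within overlapping ages, and see whether other membrane proteins fall in older samples. Protein generally keeps well at minus 80, so look particularly at thaws, collection protocols and batches. Broad losses suggest handling, while a selective change supports biology.
2. Check tissue composition. CYP3A4 sits in villus enterocytes, so biopsy depth and site alter the amount per mg. Normalise to villin and cross-check with sucrase-isomaltase. If the trend disappears, it may reflect enterocyte content.
3. Audit the qPCR. Degraded RNA or shifting reference genes can inflate relative expression. Inspect RNA integrity and raw Cq values, and use short amplicons with three stable references. Confirm that both primers and peptides distinguish CYP3A4 from CYP3A5 and CYP3A7.
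4. Review the clinical records. Coeliac disease and inflammation lower CYP3A4, and reasons for scoping vary with age. Repeat the analysis in histologically normal donors without inducers or steroids.

Most of this needs no new tissue. With 34 donors, fit log abundance against continuous age and add only one or two covariates. If storage and age barely overlap, regression can't separate them, and the best test is five or six fresh biopsies from each end of the age range, processed together. Include midazolam hydroxylation if tissue allows.

For now, run the model with flat abundance, your twofold rise and the default ontogeny. If gut extraction is high, also try a curve that exceeds adult levels in young children, such as the hepatic Upreti function copied to the gut, since too little gut enzyme inflates predicted exposure. The true shape is unsettled, so treat that as a candidate to check. Hold the liver profile fixed and enter each gut curve explicitly, because Simcyp v20 defaults to a maturing gut with Salem and a flat one with Upreti.

Express your values relative to the oldest donors, since per mg of biopsy isn't per mg of microsomal protein, and avoid counting gut growth twice. If the dose barely changes, carry on. If it does, use paediatric oral and intravenous midazolam data to help choose.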